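How much is a double negative worth? I've been reading about blood cultures that look empty under two different stains and then grow yeast. The cells are possibly so sparse or clumped that the drop on the slide contains none, in which case changing the dye can't help.

Then there are plasmids that vanish during bacterial genome assembly. Searching both the output sequences and the final graph feels thorough, but they descend from one processing step, and the plasmid can still be sitting in the reads. In both cases, a single fault can silence two checks.

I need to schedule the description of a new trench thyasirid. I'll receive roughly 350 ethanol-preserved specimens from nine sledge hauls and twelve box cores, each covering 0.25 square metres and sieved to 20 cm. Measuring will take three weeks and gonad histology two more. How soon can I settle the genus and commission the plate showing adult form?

Both decisions would rest on a double negative of my own: nothing bigger in the sledges, nothing bigger in the cores. My cores are the drops on the slide. With only 3 square metres, finding no large animals can't exclude about one per square metre, even without patchiness. Staying near the surface is my common processing step, possibly discarding deep burrowers. But I have no raw reads to revisit, as that mud was never kept. I could draw a young shell and put it in a small-bodied genus.

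Even if all 350 are small and some ripe, they won't establish full-grown size or form. I'll request deep-dug, sediment-rich trawl lots now, including large shells assigned to other species. Genus and plate come after matching prodissoconchs and plotting a growth series. If no loans exist, I'll proceed after week five, with a provisional genus and a caption saying that larger adults may have escaped the gear.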